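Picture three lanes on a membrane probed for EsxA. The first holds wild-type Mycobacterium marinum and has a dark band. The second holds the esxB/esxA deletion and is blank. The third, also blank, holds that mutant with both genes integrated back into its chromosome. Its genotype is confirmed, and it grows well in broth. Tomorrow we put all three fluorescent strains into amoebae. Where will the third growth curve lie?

Your best provisional answer is near wild type, so keep that clone. The dark band tells you only that we can see wild-type amounts of EsxA, and growth appears to need far less. Bet on the mutant curve and you could miss by almost the entire gap. The evidence is slim, so check with at least three independent infections. Take fluorescence fold changes at a preset time, and divide complement minus mutant by wild type minus mutant. An answer consistently near one means growth is rescued, though secretion needs its own test.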